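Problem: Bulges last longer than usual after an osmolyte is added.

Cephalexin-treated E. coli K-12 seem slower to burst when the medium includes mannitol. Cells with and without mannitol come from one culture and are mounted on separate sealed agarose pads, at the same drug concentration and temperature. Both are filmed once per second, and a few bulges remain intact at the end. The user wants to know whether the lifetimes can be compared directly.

Long lifetimes can mislead under perfusion, because flow can detach bulges, which then stop growing and persist. Such experiments need a matched flow-only control. Here both groups sit on sealed pads, so there is no flow, and the pad without mannitol is the right control.

Compare them directly. Time each bulge from a fixed radius, such as 0.2 μm, until rupture, and censor those still intact in the last frame. Plot survival curves with bootstrap intervals, and report any difference as the effect of adding mannitol.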